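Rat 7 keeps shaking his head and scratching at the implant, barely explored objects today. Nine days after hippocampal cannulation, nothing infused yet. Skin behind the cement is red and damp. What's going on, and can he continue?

This is most likely an infection at the headcap margin, so pause his testing and have the vet see him today.

1. Look for pus, odour or swelling, which support infection. He'll probably need saline cleaning, pain relief and prescribed antibiotics, ideally after a swab.
2. Check for sharp cement or a retained suture, which can be smoothed or removed under anaesthesia.
3. See whether the cap moves, without forcing it. A loose cap usually means euthanasia.

Weigh him daily, leave the dummies in, and check the others from his surgery day. Head tilt, circling, seizures, marked lethargy or weight loss reaching your endpoint need immediate attention.

He can rejoin once healed, exploring normally and cleared by the vet. Exclude today's session and repeat it with new objects.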